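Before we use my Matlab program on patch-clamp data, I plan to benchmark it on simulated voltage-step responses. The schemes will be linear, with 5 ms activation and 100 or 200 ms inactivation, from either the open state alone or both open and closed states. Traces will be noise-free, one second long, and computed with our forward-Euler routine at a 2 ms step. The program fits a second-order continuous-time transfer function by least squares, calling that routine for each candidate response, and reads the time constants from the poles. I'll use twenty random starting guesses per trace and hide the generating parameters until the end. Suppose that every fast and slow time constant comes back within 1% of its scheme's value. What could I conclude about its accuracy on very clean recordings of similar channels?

Hiding the parameters and varying the starting guesses tests the search fairly. What concerns me is that the same Euler routine makes the data and the candidate fits, so its error cancels. That would be harmless if the step were tiny relative to the fastest time constant, but 2 ms is 40% of 5 ms.

Let me put numbers on it. Euler shrinks a 5 ms component by a factor of 1 − 2/5 = 0.60 per step, whereas the true factor is exp(−2/5), about 0.67. Your simulated traces therefore relax with an effective time constant of about 3.9 ms, and the fitter reports 5 ms because it makes the identical error.

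A real channel won't share that error. To match a true factor of 0.67, the program must choose a time constant of 2/(1 − 0.67), about 6.1 ms. The slow components are also overestimated by about 1 ms, but that is only around 1% at 100 ms and 0.5% at 200 ms.

I would generate the benchmark analytically or with a matrix exponential, and switch the fitter to exact responses too, or to a step of 0.05 ms or less.

As it stands, recovery within 1% shows only that the program can invert its own simulator. On very clean recordings, expect good slow time constants but a fast one roughly 20% too long.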